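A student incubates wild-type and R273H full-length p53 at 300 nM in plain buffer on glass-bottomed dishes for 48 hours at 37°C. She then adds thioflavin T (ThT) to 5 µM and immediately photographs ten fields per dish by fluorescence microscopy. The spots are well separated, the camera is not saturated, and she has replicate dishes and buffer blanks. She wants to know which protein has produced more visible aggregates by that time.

Question 1. Under what circumstances can ThT lower the number of aggregates that form?

It can do so when it is present while dilute protein assembles. Around 10 µM can inhibit full-length p53, which is why live recordings start near 1 µM and use the least dye that allows detection.

Question 2. Does this student need to reduce her dye concentration?

She does not. Her proteins spent all 48 hours in plain buffer and met the dye just before being photographed. It could not have influenced that growth, and 5 µM is an ordinary concentration for staining finished aggregates. Reducing it might only make faint particles harder to find.

Question 3. How should she make the comparison?

She should analyze the images she has, applying one detection threshold to both proteins and subtracting the mean count in the stained blanks. She should then average the fields within each dish and compare the proteins with dishes as the replicates. A reliably higher count means more ThT-positive aggregates on the glass at 48 hours.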